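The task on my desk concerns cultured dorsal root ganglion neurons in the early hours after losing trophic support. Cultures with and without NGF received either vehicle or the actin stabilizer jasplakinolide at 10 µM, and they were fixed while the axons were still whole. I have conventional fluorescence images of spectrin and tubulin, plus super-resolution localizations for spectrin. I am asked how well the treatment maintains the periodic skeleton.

Above all, I must measure how much axon carries spectrin separately from how regular that spectrin is. Early withdrawal reduces regularity and spares coverage. Jasplakinolide at this concentration spares regularity over most of the axon but leaves some stretches empty. A single score would either overlook those stretches or mistake them for disorder.

Tubulin alone will decide which axons enter the analysis. I will use isolated distal ones, since proximal regions seem weakly patterned even in health, and verify that choice in the controls.

Coverage is the length of tubulin centerline positive for spectrin divided by its whole length, using a common threshold set from background. A gap counts only where tubulin remains sharp and unbroken. Regularity is the autocorrelation peak around 190 nm less the trough around 95 nm. I will record how empty segments were treated and test the alternative.

My answer will pair these values for every condition. The drug's effect on coverage is thinly documented and unexplained, so I will estimate it from treated cultures that kept NGF.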